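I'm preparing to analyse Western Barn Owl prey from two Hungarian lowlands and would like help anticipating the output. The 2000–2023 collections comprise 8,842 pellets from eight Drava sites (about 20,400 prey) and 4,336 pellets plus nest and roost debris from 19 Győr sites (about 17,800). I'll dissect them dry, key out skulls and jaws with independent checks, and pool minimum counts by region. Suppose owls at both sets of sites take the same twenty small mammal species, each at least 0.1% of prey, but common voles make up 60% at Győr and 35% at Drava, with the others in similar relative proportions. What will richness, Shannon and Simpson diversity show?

Richness will be the same, at twenty species in each region, while Shannon and Simpson diversity will both be higher at Drava. The difference comes from evenness, since common voles dominate the Győr diet much more heavily.

Exact values depend on how the other nineteen species divide the remainder. If they shared it equally, Shannon diversity (natural logarithms) would be about 2.56 at Drava and 1.85 at Győr, and Simpson diversity (1 − D) about 0.86 and 0.63. Realistically uneven shares will lower all four figures but leave Drava ahead. If your software reports Simpson's dominance, D, Győr will have the higher value.

The collections look unequal, with twice as many pellets from Drava and debris included at Győr, so could sampling produce the difference? The indices rest on prey counts, and those are large and similar. A species at 0.1% should appear about 20 times at Drava and 18 times at Győr, so there is almost no chance of missing it. Simple sampling error on each vole percentage is roughly 0.4 percentage points, and even if clustering by pellet and site multiplied that several times, it would remain far below the 25-point gap. Rarefying Drava to 17,800 prey would leave the results essentially unchanged.

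You can report that the owls take the same range of small mammals in both regions, with a more even, and therefore more diverse, diet at Drava.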